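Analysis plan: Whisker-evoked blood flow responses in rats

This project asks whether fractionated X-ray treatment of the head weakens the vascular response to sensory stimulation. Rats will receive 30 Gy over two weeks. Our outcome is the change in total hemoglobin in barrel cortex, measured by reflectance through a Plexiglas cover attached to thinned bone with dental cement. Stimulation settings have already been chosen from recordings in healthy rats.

Covers will be fitted only after irradiation ends. The primary contrast will be the mean response in treated rats minus that in randomized, age-matched shams, implanted and imaged on the same schedule.

We will forgo pretreatment recordings because X-rays can impair an attached Plexiglas and cement assembly, and blur could masquerade as a weaker vascular response. Unexposed sham covers would not reveal this.

The concern comes from limited experience in mice. Before adding any baseline, we would need to verify that exposed and unexposed covers stay optically equivalent in living rats throughout follow-up.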